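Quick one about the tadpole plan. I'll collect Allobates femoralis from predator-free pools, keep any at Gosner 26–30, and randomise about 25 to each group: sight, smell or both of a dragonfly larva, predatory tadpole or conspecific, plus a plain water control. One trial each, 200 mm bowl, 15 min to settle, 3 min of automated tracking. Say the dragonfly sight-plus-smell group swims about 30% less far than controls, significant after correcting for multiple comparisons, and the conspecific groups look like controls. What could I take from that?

Let's begin with what a shorter path means. Dragonfly larvae strike at moving prey, so swimming less is a sensible defence, and total distance can register it wherever the tadpole happens to be in the bowl. Randomising should spread differences in stage and size across the groups, and using each animal once rules out learning across trials.

Could we just be seeing a reaction to disturbance, or to any animal being present? To explain the result, that would have to cut swimming by nearly a third relative to plain water. But the conspecific sight-plus-smell group also gets an animal to look at and scented water, and it behaves like the controls. With cues delivered the same way, general disturbance is an unlikely explanation. We can confirm the distinction by comparing those two combined-cue groups directly.

Could the response have been learned before collection? These frogs develop as embryos on land and are then carried to water, so tadpoles from predator-free pools have had little chance to meet a dragonfly larva. An occasional unnoticed encounter would hardly shift a whole group by 30%. We would need widespread exposure, which is unlikely if the pools were kept free of predators.

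So we can take it that these tadpoles reduce their activity when they see and smell a dragonfly larva, consistent with an antipredator response that needs no previous encounter, and with no sign of a similar response to their own species. Whether they need both senses depends on the other groups. If smell alone gives a similar drop, smell is sufficient, whereas a combined response clearly greater than either single cue suggests that both contribute. The predatory tadpole groups will tell us whether the response extends to a second kind of predator.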